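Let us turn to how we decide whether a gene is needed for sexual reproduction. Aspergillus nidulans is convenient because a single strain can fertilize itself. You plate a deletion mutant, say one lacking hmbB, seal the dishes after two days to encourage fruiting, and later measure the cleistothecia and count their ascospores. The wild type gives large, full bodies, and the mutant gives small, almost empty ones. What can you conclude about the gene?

If you write that the mutant cannot build a full-sized fruiting body, you have mistaken its behaviour on one kind of plate for its limit. Your diameter may be less than half what it can achieve, and your yield hundreds of times too low.

We seal plates because restricting air favours sex, but this mutant seems to want only moderate restriction. Taking the tape off an ordinary plate fails too. What works is a deep layer of complete medium, 40–45 mL in a 9 cm dish, never sealed and kept dark at 37 °C.

Now, where do you look? Go to the colony's free edge, where a few normal-sized bodies develop, and score them separately from the dwarfs. Clean, measure and crush at least ten, one at a time. And when? Spores take four to six weeks to become plentiful, losing viability as you wait, so choose four if you want some alive.

The evidence here is thin, and other mutants behave differently. Always compare deep unsealed, ordinary unsealed and taped plates yourself, and report volume, closure, age and sampling position.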